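Ammonium chloride, added midway through a virus's growth cycle to neutralise acidic cell compartments, can sharply lower yield. The same dose present throughout can leave final yield normal. Cells may compensate, or the abrupt change may itself be harmful. Either way, what a treatment does when new can misrepresent what it does when prolonged.

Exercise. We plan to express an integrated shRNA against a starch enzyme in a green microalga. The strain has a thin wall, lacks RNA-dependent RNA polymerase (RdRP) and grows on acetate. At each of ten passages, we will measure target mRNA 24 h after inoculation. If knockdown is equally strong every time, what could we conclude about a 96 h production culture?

Solution. Every observation comes early in a run, although the effect must last to its end, and continuously imposed effects often diminish. The cassette resembles the drug left in the medium: its presence does not establish its potency. Unlike the drug, however, it is never newly added, so the variable to test is culture age. Ten matching passages show inheritance, and could still overstate late silencing.

In Schizochytrium, knockdown declines within a culture even with a promoter whose native transcript is steady, possibly because the host has no RdRP to amplify it. Forecasts there are provisionally lowered by about 20%, the amount an added RdRP recovers at 96 h.

For this alga, suspect a decline without assuming its size. Claim stability across passages only, and compare three independent transformants with the parent at 24, 60 and 96 h.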